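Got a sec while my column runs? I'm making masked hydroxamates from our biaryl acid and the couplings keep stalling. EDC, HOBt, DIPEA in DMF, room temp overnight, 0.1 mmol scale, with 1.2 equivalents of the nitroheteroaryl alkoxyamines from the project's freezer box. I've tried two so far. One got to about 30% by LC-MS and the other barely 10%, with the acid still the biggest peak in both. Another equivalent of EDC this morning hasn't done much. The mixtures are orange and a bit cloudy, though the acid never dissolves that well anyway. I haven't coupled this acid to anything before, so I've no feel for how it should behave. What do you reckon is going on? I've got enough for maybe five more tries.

I'd suspect the alkoxyamines first. Some nitroheteroaryl ones keep poorly as free bases, even frozen, and that would fit the different conversions and the extra EDC doing little. Your acid is untested, though, and the colour and cloudiness won't tell you which partner is at fault.

Take an NMR of both alkoxyamines, then split one try's worth of acid into 0.02 mmol portions. Couple one with O-benzylhydroxylamine (or benzylamine) under your current conditions, and add a drop of benzylamine to an aliquot of each stalled mixture. Rapid benzylamide formation means active ester is waiting for a partner. It can hydrolyse during LC-MS sampling, so the big acid peak doesn't prove activation failed.

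- If the control works, the alkoxyamines are the problem. Look for decomposition or acetone oxime (40 mass units up), and check whether they're salts, which changes the weight and base needed. Remake bad ones and use them immediately, or store them as hydrochlorides.
- If the control stalls too, suspect old EDC or sluggish activation. Try HATU (1.1 equivalents) and DIPEA (3 equivalents) in dry DMF for 10 minutes before adding 1.5 equivalents of alkoxyamine. Avoid excess HATU, which can cap the nucleophile.
- If solid persists and activation is still incomplete, solubility is probably limiting. Warm the acid with the DIPEA in DMF or NMP, diluting until it dissolves, then cool before activating.

Should the alkoxyamines prove too unstable, make the plain hydroxamic acid via THP-protected hydroxylamine, then O-alkylate with the nitroheteroarylmethyl halide. If either mask is 1-methyl-2-nitroimidazol-5-ylmethyl, go straight to this route, as that alkoxyamine is unstable and even a fresh batch may fail. Protect any nucleophilic nitrogens, start with one equivalent each of halide and potassium carbonate in DMF, from 0 °C to room temperature, and watch for dialkylation. For the chloromethyl nitroimidazole, I'd instead deprotonate the hydroxamic acid first with one equivalent of sodium hydride at −5 °C. Keep that small and never heat it, since hydride in DMF can run away.

Hang on to both current mixtures. If the aliquots show active ester, good alkoxyamine may finish them. Otherwise, dilute with aqueous acid, collect or extract the material, and separate the product from your unreacted acid. Keep acetone-rinsed glassware away from all of this, as alkoxyamines scavenge ketones readily.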